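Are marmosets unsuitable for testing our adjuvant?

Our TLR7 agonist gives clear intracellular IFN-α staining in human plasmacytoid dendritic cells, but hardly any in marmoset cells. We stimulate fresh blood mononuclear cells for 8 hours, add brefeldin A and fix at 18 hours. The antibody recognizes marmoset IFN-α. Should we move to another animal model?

Try an earlier block before switching. Some primates induce IFN-α within 2 hours and soon stop, leaving little to trap by hour 8. Whether marmosets do this with your agonist needs testing.

Split one promptly processed draw, adding 10 µg/mL brefeldin A at 2, 4 or 8 hours. In unblocked wells, measure IFN-α mRNA at 2, 4, 8 and 18 hours, dividing reference-normalized stimulated expression by unstimulated expression. Strong early mRNA with weak late-block staining suggests a missed burst. Choose a block time that catches the briefer species' response.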